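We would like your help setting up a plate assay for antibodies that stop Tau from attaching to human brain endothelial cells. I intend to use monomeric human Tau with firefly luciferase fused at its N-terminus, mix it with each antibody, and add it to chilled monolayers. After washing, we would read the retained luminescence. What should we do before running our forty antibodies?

First establish that the reporter binds as Tau does, or you may be ranking antibodies on background light. I would build it with luciferase at the C-terminus. With another bulky enzyme, APEX2, attachment at the N-terminus can destroy Tau's binding to neuroblastoma cells, although the heparin-binding repeats are distant in sequence. Attachment at the C-terminus gives dose-dependent binding. Luciferase and endothelium might not follow that pattern, so test your own combination.

Treat separate monolayers with equal concentrations, around 200 nM, of the reporter, unmodified Tau and free luciferase. Allow 30 minutes at 4 °C, rinse cold, and immunoblot the lysates together with the starting proteins and an untreated monolayer. You need the blot because unmodified Tau gives no light.

If the reporter binds far less than unmodified Tau, confirm that it is intact, then try a smaller or relocated tag. If neither binds, check your procedure on established Tau-binding cells. Start on the antibodies once reporter binding is comparable to unmodified Tau and clearly exceeds free luciferase.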